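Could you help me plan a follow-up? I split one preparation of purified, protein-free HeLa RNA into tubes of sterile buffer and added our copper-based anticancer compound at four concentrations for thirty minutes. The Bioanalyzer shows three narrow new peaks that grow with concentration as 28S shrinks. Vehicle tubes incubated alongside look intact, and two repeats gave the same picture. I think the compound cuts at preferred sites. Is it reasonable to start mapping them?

Yes, start mapping. Sharp rRNA bands call for a Mycoplasma test when living cultures receive a drug, because infection can change their normally diffuse degradation pattern. Your fragments formed in purified RNA, with no cells present to respond, so that explanation does not apply.

Locate the breaks roughly with northern probes for each end of 28S, then define them by primer extension beside a sequencing ladder. Include vehicle-treated RNA to identify natural reverse transcriptase stops. Run the usual ligand-only and copper-only reactions to see whether cutting requires the complete compound.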